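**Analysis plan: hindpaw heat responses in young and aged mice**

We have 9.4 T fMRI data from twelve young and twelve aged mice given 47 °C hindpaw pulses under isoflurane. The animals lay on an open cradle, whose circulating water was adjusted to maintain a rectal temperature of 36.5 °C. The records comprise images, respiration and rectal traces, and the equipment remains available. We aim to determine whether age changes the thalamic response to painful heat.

Matching rectal temperatures between groups is the natural first check, but it misses skin heating. A floor replacing whole-body heat loss through a small patch can reach a noxious 44–47 °C while the back stays near 35 °C. We will therefore reproduce each group's water settings with age-matched mice in the bore and measure the skin–floor interface directly over the pipes, using probes calibrated in the magnet. Readings above about 39 °C will prompt a 36 °C enclosure for future scans. Noxious contact will be reported as a possible confound whose effect on fMRI remains untested.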